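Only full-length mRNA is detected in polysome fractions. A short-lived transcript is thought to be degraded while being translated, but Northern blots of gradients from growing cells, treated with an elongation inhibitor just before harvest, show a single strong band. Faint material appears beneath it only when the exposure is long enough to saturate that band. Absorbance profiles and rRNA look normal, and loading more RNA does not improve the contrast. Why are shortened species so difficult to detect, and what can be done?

Transcription keeps replenishing full-length mRNA, which probably swamps the scarce, variably sized intermediates. Loading more RNA cannot change that ratio. I would try these in order:

1. Add 5 µg/ml actinomycin D for about one half-life, so transcripts enter decay without being replaced, then 100 µg/ml emetine for ten minutes to freeze ribosomes. These Drosophila cell conditions are a starting point, so compare a shorter shutoff and emetine alone, checking that absorbance profiles stay normal. Polysomal fragments detected by a 3′ but not a 5′ coding probe indicate 5′ decay. Long UTRs hinder resolution.
2. Deplete or delete XRN1, then test polysome fractions for decapped RNA by splinted ligation RT-PCR. Decapped molecules can look full-length on a Northern.
3. Collect intermediates into one band by inserting an XRN1-resistant structure or, in yeast, a rare codon cluster. Probe downstream of it.
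4. If elongation inhibitors stabilize your mRNA, harvest rapidly and add the drug only to the lysis buffer.

Confirm that any fragments shift to lighter fractions with puromycin or EDTA. If the cells cannot be modified, 5′ monophosphate sequencing can also reveal cotranslational decay through three-nucleotide periodicity.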